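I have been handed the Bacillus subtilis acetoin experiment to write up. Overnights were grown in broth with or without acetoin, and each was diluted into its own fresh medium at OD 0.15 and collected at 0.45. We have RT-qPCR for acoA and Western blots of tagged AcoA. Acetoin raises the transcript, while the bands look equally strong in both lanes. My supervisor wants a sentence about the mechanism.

Data like these can arise when a blot records yesterday's expression and qPCR records today's. Messages decay in minutes, but stable protein must be diluted by growth. Here the inherited fraction is f = 0.15/0.45, or one third.

Bacillus can make acetoin and consume it later, so our untreated overnight may have induced AcoA by itself. It might even have ended with more than the supplemented overnight, if that one used up its supply early. Matching the media would not prevent this, and no general stress response is required. The strong control band fits, although it proves nothing.

I will blot both overnights beside a steadily growing control, within the linear range. Their levels relative to that control give T for treated and C for untreated. With a constant mRNA ratio r, the expected band ratio is [fT + (1 − f)r] / [fC + (1 − f)].

I will also repeat from exponential precultures, where the bands should separate. If they don't, regulation becomes more likely. For now I will write that the transcript rose without a detectable protein difference after 1.6 doublings, possibly because of carryover.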